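Dear student,

Beads carrying a designed DNA strand are meant to pick lead out of a mixture of metals. In dilute buffer, however, the backbone and support also hold metals regardless of sequence, so the lead recovered overstates recognition. Any separating solid may keep more than its intended catch.

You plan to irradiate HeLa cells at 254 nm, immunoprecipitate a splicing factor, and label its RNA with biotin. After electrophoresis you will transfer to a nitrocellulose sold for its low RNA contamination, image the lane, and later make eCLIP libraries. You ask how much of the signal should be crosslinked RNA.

You too are trusting a solid to sort perfectly, and whatever else it keeps will be counted as product. Your membrane corresponds to the beads, and free RNA to the stray metal, so the image may overstate crosslinking. Why nitrocellulose keeps RNA is unknown, so don't borrow the chemists' buffers.

Expect roughly 8% of the signal to be non-crosslinked RNA, occasionally 20% or more, depending on the product. A cleaner membrane can even retain more. Process equal amounts of irradiated and unirradiated cells side by side, subtract local background, and compare the region you would excise. Investigate a ratio below about five, but keep your libraries, since this background generally changes enrichment over input very little.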